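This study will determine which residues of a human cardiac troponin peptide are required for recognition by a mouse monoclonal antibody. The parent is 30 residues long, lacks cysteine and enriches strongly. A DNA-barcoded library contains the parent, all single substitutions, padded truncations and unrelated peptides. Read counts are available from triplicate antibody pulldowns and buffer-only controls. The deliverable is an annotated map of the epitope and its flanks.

**Expectations.** We expect introduced cysteines to lower enrichment throughout the peptide, with no avidity gain from dimerisation. Other flanking replacements may move scores substantially either way. Treating every decrease as a lost contact would therefore exaggerate the epitope.

**Scoring.** We will convert counts to reads per million, bin peptides by control abundance and subtract each peptide's control mean. We will calculate Z = (value − bin mean) / bin standard deviation, taking both statistics from the bin's 95% highest-density interval.

**Flanking effects.** Variants outside the truncation boundaries will be grouped by incoming amino acid and plotted against the wild-type range. The median of cysteine-variant Z divided by wild-type Z will quantify the penalty. Because prior support is narrow, this also checks that the effect holds for our antibody. The remaining variants will define the variation due to context.

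**Calls.** A position will be critical if at least 12 of 19 substitutions give mean Z below 5. Calls will be checked against the truncation boundaries. A loss with cysteine alone will never count as a contact.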